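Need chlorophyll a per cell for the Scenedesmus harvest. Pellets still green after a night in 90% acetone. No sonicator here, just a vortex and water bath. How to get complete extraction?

Switch to hot methanol. Scenedesmus has a tough wall that acetone penetrates poorly, so longer soaking rarely helps, but methanol usually works without grinding.

1. Count a well-mixed sample, scoring individual cells within each coenobium. Spin triplicate 2 to 5 mL aliquots at about 3,000 g for 10 minutes and drain thoroughly.
2. Vortex each pellet in the last drop of liquid to break up clumps, then add 5 mL of 100% methanol.
3. Heat in screw-capped tubes at 60 °C for 15 to 20 minutes in the dark, vortexing halfway. Use a fume hood, as methanol is toxic, flammable and near its boiling point.
4. Cool, spin and collect the supernatant. Repeat until the pellet is white or grey, then pool the extracts and record the volume. Extraction is effectively complete when another round adds only 1 to 2%.
5. Read promptly against methanol at 652, 665 and 750 nm, subtracting the 750 reading from the others. Dilute if absorbance exceeds about 0.8.
6. Use Porra's methanol equation, where chlorophyll a in µg/mL = 16.29 × A665 − 8.54 × A652. Multiply by the extract volume in mL and any dilution factor, divide by the number of cells pelleted, and multiply by a million for pg per cell.

If green persists, vortex with 0.5 mm glass beads for 2 to 3 minutes, or freeze and thaw the pellet a few times before adding solvent. DMSO at 60 to 65 °C for 30 to 60 minutes is a good fallback for stubborn cells, while hot 95% ethanol is better if you have no hood. Each solvent needs its own equation. Avoid prolonged heating, which degrades chlorophyll.

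If the acetone pellets are your only material, keep their supernatants cold and dark, re-extract the pellets in methanol, and add the amounts calculated separately for each solvent. Otherwise, start with fresh aliquots, and freeze spare pellets now, ideally at −80 °C.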